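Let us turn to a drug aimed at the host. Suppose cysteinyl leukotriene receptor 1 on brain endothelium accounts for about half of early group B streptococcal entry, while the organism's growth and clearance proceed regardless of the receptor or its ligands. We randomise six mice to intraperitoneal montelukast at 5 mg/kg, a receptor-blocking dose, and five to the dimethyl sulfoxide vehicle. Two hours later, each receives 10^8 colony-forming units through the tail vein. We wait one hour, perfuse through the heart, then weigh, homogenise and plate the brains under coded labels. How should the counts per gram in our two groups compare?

Brain counts depend on how many bacteria reach the vessels, how many enter, and how many are merely left behind in blood. If montelukast reduced bacteraemia, lower counts could be mistaken for reduced entry. It would have to roughly halve exposure within the hour to mimic the expected effect, however, and you have specified that growth and clearance are independent of this pathway. A separate antibacterial action of that size is unlikely at this dose of a heavily protein-bound drug. Plating blood taken just before perfusion would confirm comparable exposure.

If the experiment misled you despite the vehicle control and coded plates, I would look first at perfusion, because a colony from trapped blood looks the same as one from an invading organism. Residual bacteria would add to both groups and shrink the proportional difference. A background equal to true entry in the controls would turn a 50% reduction into 25%. Blood occupies roughly 1–3% of brain volume, so this could matter after a failed perfusion at your inoculum. A good perfusion removes the great majority of it, making modest dilution of the effect more likely than its disappearance. Firmly adherent organisms will remain, so the counts measure brain-associated bacteria without proving that each has crossed. Plating the final effluent would help identify poor flushing.

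You should expect the montelukast group to have roughly half the colony-forming units per gram of the vehicle group, a fall of about 0.3 log units, or somewhat less if blockade is incomplete or vascular bacteria remain. Blood counts should be similar, and treated brains should still be clearly culture-positive because the other entry routes remain open. With six and five mice, individual values may overlap even though that twofold difference is real.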